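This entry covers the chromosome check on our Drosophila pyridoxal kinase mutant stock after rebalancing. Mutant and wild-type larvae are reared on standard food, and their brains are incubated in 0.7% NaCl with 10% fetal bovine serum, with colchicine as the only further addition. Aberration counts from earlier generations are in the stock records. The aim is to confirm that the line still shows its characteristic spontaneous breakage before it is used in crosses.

Use the ordinary colchicine arrest. These mutants can retain spindles despite colchicine when their brains are incubated in 1% glucose, and 1.7 mM tyrosine is then included to reduce the resistance. This medium has no added sugar, so both genotypes lose their spindles normally and tyrosine is unnecessary.

1. Dissect at least eight brains per genotype, using the balancer's larval marker to select the mutants. Several animals are needed so that one unusual brain does not decide the result.
2. Place each group in 2 mL of the saline and serum at 25°C. Handle the groups side by side so that they share the same medium and temperature.
3. Add colchicine to 10 µM for the final 90 minutes, keeping the total incubation the same as in earlier checks. This removes spindles and accumulates metaphases while keeping the counts comparable with the records.
4. Carry out the usual hypotonic treatment, then fix, squash and stain. Swelling separates the chromosomes so that breaks can be seen.
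5. Code the slides and aim for 800 metaphases per genotype. Coding prevents expectations from affecting the scoring, and large counts are needed because most cells have no aberration.
6. Note any anaphases, as in any arrested preparation. If they are common, check the colchicine stock, its dilution and the timing.
7. Calculate 100 × aberrations / metaphases separately for each brain, because the animal is the unit of replication. If shattered chromosomes prevent counting, give the percentage of cells with aberrations for both genotypes so that the measures match.
8. Compare the results with the stock records. Expect roughly six aberrations per 100 cells in the mutant and fewer than one in wild type. Release the line for crosses if the usual difference is present, and recheck its genotype if it is not.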